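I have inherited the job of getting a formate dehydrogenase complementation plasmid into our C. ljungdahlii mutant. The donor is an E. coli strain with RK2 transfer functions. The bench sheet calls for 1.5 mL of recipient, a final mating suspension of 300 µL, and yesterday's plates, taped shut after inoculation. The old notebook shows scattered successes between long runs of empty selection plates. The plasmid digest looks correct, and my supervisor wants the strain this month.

Repeating the sheet would probably repeat the failures, because it keeps the mating wet at every stage. New agar absorbs little, the volume is generous, and tape retains the water. I want the liquid gone, which probably helps hold the partners together. I also need about twenty-five times more recipient, given that only around one cell in half a million becomes a transconjugant.

I can't spare two weeks to age plates, so I'll put rich, antibiotic-free 1.5% agar at 37 °C for two days, inverted and untaped, then equilibrate it in the chamber.

I'll spin down 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. After washing the donor anaerobically, I'll combine them in about 100 µL and spread the slurry. It gets 12–20 hours at 37 °C in the chamber and must dry right out. Then I'll scrape it up and embed it in selective low-melting agarose.

I don't know how much drying will help this mutant, so I'll put equal portions on fresh plates and compare transconjugants per recipient.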